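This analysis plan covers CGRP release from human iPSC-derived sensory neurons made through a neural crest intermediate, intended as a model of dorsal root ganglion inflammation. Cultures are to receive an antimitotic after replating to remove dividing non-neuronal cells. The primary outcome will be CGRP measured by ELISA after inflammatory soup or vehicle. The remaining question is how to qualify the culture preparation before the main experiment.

Purification costs human iPSC trigeminal placode neurons most of their CGRP. Whether neural crest cultures share that risk is unknown, and retaining other cells may not make them peptidergic. We will therefore split one differentiation into untreated and antimitotic-treated arms with identical dissociation, density, matrix and medium. We will stain for CGRP and TUJ1 after one to two weeks and compare evoked release per neuron on day 55. If neither arm passes, we will check induction and the assay. We will adopt the antimitotic only if treated cultures retain expression and evoked release.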